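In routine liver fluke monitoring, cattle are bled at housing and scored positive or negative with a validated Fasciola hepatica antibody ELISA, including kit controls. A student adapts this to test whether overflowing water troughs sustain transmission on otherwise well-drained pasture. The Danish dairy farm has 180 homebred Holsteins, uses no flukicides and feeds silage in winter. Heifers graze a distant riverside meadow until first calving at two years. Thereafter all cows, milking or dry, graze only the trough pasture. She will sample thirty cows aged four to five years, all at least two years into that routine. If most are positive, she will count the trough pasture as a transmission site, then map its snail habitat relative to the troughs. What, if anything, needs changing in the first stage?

The ELISA registers antibody to fluke, which carries no record of where or when the animal was infected. Validation and kit controls make assay error an unlikely explanation for a majority of positives, and thirty cows are enough for so coarse a threshold. The question is whether these cows could test positive if the trough pasture transmitted nothing.

Purchased infection is excluded because the herd is homebred. Winter feed is an improbable source, since the infective cysts survive proper ensiling poorly. That leaves the riverside meadow, which is plausible snail habitat and which every sampled cow grazed as a heifer.

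The plan relies on two to three years away from that meadow to erase its effect. That would be ample if the infection had ended on departure, because antibodies generally fade over months once flukes are gone. However, this farm uses no flukicides. Cattle lose most of their flukes within a year or so, but some can survive for two years or longer, continuing to stimulate antibody, and the decline then takes further months. An unknown share of these cows could therefore still be positive from the meadow. Faecal egg or antigen tests would not settle the matter, since surviving flukes would produce both. A positive majority could thus send her mapping a pasture that infected none of them.

The first stage needs to show new infection in animals with no other exposure. I recommend replacing the single bleed of older cows with paired samples from homebred youngstock that have never visited the meadow. She should confirm that they are seronegative at turnout, graze them only on the trough pasture for a full season, and retest about six weeks after housing so that late infections register. Seroconversion would then justify counting the pasture as a transmission site and mapping its snail habitat.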